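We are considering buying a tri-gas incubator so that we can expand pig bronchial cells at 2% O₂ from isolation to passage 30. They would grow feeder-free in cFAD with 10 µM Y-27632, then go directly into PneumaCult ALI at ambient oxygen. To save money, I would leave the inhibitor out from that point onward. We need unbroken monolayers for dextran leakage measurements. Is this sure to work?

No, because without the inhibitor during differentiation, monolayers generally develop gaps even after expansion at 2% O₂. Organoids survive its removal, but your assay needs a continuous sheet.

The incubator is still the right purchase. With ambient expansion, these cells can appear perfectly healthy through passage 30 and then come apart within about a fortnight at air-liquid interface. The mechanism has not been identified, and neither low oxygen nor Y-27632 during differentiation reverses the defect.

Keep your expansion as proposed, at 5% CO₂ and 37 °C, and freeze some early vials along the way. When you transfer the inserts to ambient oxygen, include 10 µM Y-27632 in every feed. That combination gives intact, high-resistance monolayers with cilia and mucins, although mucin will be lower than at early passage. As with any stock, check a few inserts at the working passage, following resistance and detachment for 21 days before committing to the leakage series.

Buy the incubator, and budget for inhibitor through to the end of differentiation.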